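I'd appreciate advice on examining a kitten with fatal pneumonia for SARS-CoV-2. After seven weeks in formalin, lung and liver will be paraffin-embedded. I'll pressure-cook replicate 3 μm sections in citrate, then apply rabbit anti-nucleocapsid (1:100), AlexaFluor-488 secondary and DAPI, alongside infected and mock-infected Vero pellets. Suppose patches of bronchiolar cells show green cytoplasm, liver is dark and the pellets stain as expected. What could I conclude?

Let's ask what else could make those cells green. Seven weeks in formalin encourages autofluorescence, which overlaps AlexaFluor-488. But we would expect that to affect liver too, and to show broadly in red cells and connective tissue. Dark liver at the same exposure, with discrete patches of bronchiolar cytoplasm, argues against it. Long fixation can also mask antigen, but that mainly weakens what we can say about the negative liver.

Could the antibody be binding something else? Our pellets show that it distinguishes infected from uninfected Vero cells, but they don't test inflamed cat lung. Nonspecific binding there remains possible, although patchy cytoplasmic staining of airway epithelium is just what we expect from nucleocapsid. We should also consider feline coronavirus, which is common in kittens and can cross-react with some nucleocapsid antibodies. In lung, however, it mainly occupies macrophages in pyogranulomatous lesions, so it is a poor fit if our cells really are epithelial.

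So we could conclude that the lung contains nucleocapsid-like antigen in a pattern most likely reflecting SARS-CoV-2 infection of bronchiolar epithelium, with none detected in liver. To make that presumptive diagnosis definitive, we would check an adjacent section with nonimmune rabbit IgG, stain uninfected cat lung, and confirm with specific in situ hybridisation or short-amplicon RT-PCR, allowing for RNA damage from fixation. Attributing the death to the virus would also require matching lesions and exclusion of other causes, such as herpesvirus, calicivirus and bacteria.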